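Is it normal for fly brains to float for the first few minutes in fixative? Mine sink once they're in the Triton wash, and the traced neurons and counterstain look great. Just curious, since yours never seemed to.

Yes, that's normal, and with good tracing and counterstain there's nothing to fix. Brains usually float because air is trapped in attached tracheae and air sacs, or because they're so small that surface tension holds them up. Triton lowers the surface tension and wets the tissue, which is why yours sink in the wash. Differences between people mostly come down to how much trachea is left on and whether there's detergent in the fixative.

If you'd ever like them to sink sooner, you can pull off the silvery air sacs during dissection or release the brains below the surface. Otherwise, just check that they've settled before you pipette off liquid, since floaters are easy to lose.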